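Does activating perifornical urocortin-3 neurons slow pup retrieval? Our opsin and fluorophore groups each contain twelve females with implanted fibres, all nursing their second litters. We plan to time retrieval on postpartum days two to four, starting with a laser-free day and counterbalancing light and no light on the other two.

Record the baseline and counterbalance as planned. A light-minus-baseline difference reflects stimulation plus whatever the baseline session taught. In pup-naive virgins, that teaching matters, because one unstimulated encounter can establish parenting that stimulation no longer overrides, so they need ON, OFF, ON. These females are nursing their second litters. Their parenting is already established, and a brief test adds almost nothing to their experience. The difference therefore estimates the effect of light in mothers. Calculate it for each female and compare the opsin and fluorophore groups, treating failures to retrieve as censored latencies.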